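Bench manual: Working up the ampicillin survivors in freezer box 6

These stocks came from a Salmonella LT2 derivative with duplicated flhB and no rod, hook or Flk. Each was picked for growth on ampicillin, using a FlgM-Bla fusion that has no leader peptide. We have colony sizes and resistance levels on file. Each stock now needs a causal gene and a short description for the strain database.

1. Knock out fliP in a copy of each stock and recheck resistance before annotating anything. With ordinary flhB mutants masked, roughly half may owe their growth to nonflagellar export.
2. Sequence secY in stocks that still grow. Its prl alleles pass leaderless reporter through Sec, leaving the fusion sequence normal.
3. Read fliQ, fliP and fliR in the others, because a weakened pore can turn late export on.
4. Test those stocks for FliK dependence, but never record it as evidence of a longer structure. Pore mutants use FliK without building one.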